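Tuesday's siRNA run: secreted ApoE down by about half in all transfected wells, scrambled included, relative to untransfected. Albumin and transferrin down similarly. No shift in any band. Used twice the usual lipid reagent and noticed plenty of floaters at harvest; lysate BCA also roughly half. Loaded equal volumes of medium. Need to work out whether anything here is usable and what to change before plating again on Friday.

This looks like toxicity from the doubled lipid. Scrambled dropped too, and all three proteins fell in step with lysate BCA, so I had about half the cells, each secreting roughly normally. The run is not usable as a knockdown result. I can normalise the existing bands to lysate protein, but with targeting and scrambled wells looking alike, there is no sign of a specific effect.

For Friday:

1. Go back to the usual lipid amount and include a half dose, keeping siRNA at about 10 to 20 nM.
2. Plate for 50 to 70% confluence at transfection, leave out antibiotics, and change the medium after 4 to 6 hours if cells start rounding.
3. Include untransfected, lipid only, scrambled and a validated positive control siRNA. Death with lipid alone confirms the cause, while death only with complexes means lowering the siRNA too.
4. At 48 to 72 hours, wash and collect into fresh medium for a fixed period. Spin out floaters and load in proportion to lysate protein.
5. Check the target by qPCR in parallel wells, aiming for at least 70% knockdown.

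I'll only trust conditions where scrambled stays within about 15% of untransfected for BCA and albumin. If no dose gives both healthy cells and knockdown, I'll change reagent. Meanwhile, blotting Tuesday's lysates for the target could show whether the siRNA worked at all.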